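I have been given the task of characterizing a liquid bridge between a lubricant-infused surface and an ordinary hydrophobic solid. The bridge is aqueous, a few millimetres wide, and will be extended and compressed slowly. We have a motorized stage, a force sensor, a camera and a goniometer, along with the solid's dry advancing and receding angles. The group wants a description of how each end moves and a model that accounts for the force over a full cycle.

The main thing to establish is what happens once oil travels over the bridge to the solid. Partial wetting can leave a pinning ridge there. Assuming either lubrication or the dry angles could then badly underestimate the angle range, which may be about twice its dry value.

1. I'll cycle a sessile drop's volume on the solid before and after oil reaches it. A wider range indicates ridge pinning. I'll also estimate the oil's own angle on the solid.

2. I'll track radius and angle separately at each plate. I expect the infused end to slide at a nearly fixed angle. The solid end should barely move, with its angle falling during extension and recovering during compression in a loop without plateaus. Dyed oil will confirm transfer even if the ridge is too small to see.

3. I'll obtain the cloaked tension γ by pendant drop, since oil can lower it by about a quarter.

4. My simulation will include small ridges at both plates, using γ cos θ = γog cos θog − γod cos θod. Here θ is the apparent angle, og denotes oil–gas and od denotes oil–drop, with oil angles measured through the oil at the plate. I'll solve for θod at each height. Setting both oil angles to zero would assume complete lubrication.

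5. I'll compare the sensor reading with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), taking the contact radius R and signed principal curvature radii at that plate.

I'll record the orientation too, because having the infused plate on top can increase force hysteresis, probably by helping oil drain across.

The evidence covers few materials, and the ridge is inferred from controls. A simulation fed with measured angles won't prove it independently. Fast motion, or a solid that sustains a continuous oil film, may behave differently, so my own controls matter.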